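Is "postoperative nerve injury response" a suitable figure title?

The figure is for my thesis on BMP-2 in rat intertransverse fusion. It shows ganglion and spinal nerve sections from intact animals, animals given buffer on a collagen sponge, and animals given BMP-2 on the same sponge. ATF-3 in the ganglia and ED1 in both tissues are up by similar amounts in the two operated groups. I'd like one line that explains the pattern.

That title would credit surgery with macrophages the implant may have recruited. Collagen sponge plus buffer can increase their numbers in nearby ganglia and nerves, likely without direct contact. ATF-3 offers no reassurance, because operating without a sponge can raise it equally while attracting fewer of these cells.

To estimate the implant's part, add matched surgery-only rats and subtract their day 7 ED1 cells per area from the buffer group's. Evidence across products is scant, so measure yours. Meanwhile, use "Macrophages increase in both implanted groups," and describe the soaked sponge as a likely contributor that you cannot yet separate from the operation.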